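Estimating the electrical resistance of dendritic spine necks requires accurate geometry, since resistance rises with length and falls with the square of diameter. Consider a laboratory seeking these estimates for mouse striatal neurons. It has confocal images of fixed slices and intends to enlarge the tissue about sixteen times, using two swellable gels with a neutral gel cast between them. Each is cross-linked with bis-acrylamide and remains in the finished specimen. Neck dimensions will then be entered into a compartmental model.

Dividing every dimension by one expansion factor assumes that the specimen swelled uniformly. Successive casting can undermine this assumption. A set gel still carries pendant vinyl groups from incompletely reacted cross-linker, and these copolymerize with the following gel. Networks joined in this way are expected to rearrange less freely, and any local error in diameter is magnified in the calculated resistance.

The remedy is to consume the pendant groups with radicals in the absence of monomer. Water alone leaves them in place. The quenching bath consists of 0.2% ammonium persulfate and 0.2% TEMED in pure water, applied for 2.5 hours at 37 °C with mild agitation. It is always followed by two 30-minute water washes, the first at 37 °C and the second at room temperature, to prevent premature setting of the next solution.

Begin with an acrylamide/acrylate gel containing about 0.075% bis. After denaturation and approximately fourfold expansion, quench and wash. Immunolabel if required, and return the specimen to water to swell. Next, embed it in neutral acrylamide, which keeps it from contracting to around half its width in ionic monomer. This network has pendant groups too, so quench and wash a second time, verifying that fluorescence persists. Finally, infiltrate, polymerize and expand the second swellable gel.

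Track tissue landmarks to obtain both terms of the scale:

Final expansion = expansion retained at last gelation × subsequent swelling.

A fall in the first term suggests insufficient stabilization. A low second term suggests interconnected networks, surplus cross-linker or poor acrylate. Try quenching before reducing cross-linker, as softer gels may become unstable.

Evidence for the size of the improvement is limited, and some protocols succeed without it. Before modeling, compare adjacent quenched and unquenched slices for scale, neck continuity and residual distortion after registration. As a further calibration, bassoon and SHANK2 should be about 150 nm apart once corrected for expansion.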